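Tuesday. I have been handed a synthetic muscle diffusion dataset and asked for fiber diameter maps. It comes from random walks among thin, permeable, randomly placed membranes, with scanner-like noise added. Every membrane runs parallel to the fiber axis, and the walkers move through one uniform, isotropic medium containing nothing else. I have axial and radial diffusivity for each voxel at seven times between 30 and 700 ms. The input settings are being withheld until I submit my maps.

The random permeable barrier model suits this geometry, but three free parameters per voxel will be noisy. Can I fix free diffusivity, D0, to axial diffusivity as people usually do?

In real muscle I would hesitate. There, the D0 that fits the radial curve tends to be about a tenth below the axial value, so equating them lowers diameter and raises permeability. That problem needs a mismatch between the two diffusivities, though. These walkers have the same intrinsic diffusivity in every direction, and nothing obstructs them lengthwise. Axial diffusivity is D0 by construction. Scaling it down would only inflate my diameters, so I will use it as it stands.

First I will average axial diffusivity over voxels and over times above 50 ms, and fix D0 there.

The membrane time scale τ and density ζ can still trade off against each other. I will therefore fit the region-averaged radial curves and set the τ range around those estimates.

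Next I will generate 100 random dictionaries of 1,000 curves, with τ in that range, ζ from 0.1 to 3, and independent noise matching the dataset. Each voxel gets the median of its best matches. Diameter follows from a = 2√(D0·τ)/ζ, in µm when D0 is in µm²/ms and τ is in ms.

Before submitting, I will compare my histogram with diameters from random parameter draws, since those look like muscle too. I will also look for τ collecting at either bound, and rerun with D0 moved 10% each way to report the sensitivity.

If anyone wants permeability, κ = √(D0/(4τ)), I will explain that my τ bounds limit what it can be. The diameter maps will go out with D0 equal to the measured axial value.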